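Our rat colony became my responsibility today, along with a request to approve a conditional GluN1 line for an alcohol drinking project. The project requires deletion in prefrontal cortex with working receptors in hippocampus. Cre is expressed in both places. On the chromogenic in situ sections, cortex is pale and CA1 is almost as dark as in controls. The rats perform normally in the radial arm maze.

I cannot approve them yet. That slight fading could conceal many fully deleted neurons, because staining is nonlinear and their intact neighbors may sustain behavior. Limited mouse evidence suggests that about half can be affected, but these rats need their own count. I will record individual CA1 neurons in magnesium-free solution with glycine and GABA blockers, looking for slow events that survive 20 µM NBQX and disappear in 50 µM D-AP5. The fraction of synaptically active cells lacking them, across several rats, is my answer, provided floxed control cells essentially all have them.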